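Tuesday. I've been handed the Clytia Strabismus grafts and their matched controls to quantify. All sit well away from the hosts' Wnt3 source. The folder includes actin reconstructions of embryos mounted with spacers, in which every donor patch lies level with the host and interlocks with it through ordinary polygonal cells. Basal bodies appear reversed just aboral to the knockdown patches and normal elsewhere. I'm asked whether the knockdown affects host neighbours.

Could the surgery have turned these cells? That happens when a graft integrates incompletely, leaving a raised rosette with elongated cells around it that acts as an aboral pole. Here the reconstructions already show level patches with normal borders, so I'll use them all and measure as usual. I'll compute atan2(Δy, Δx) from apical centroid to basal body, count offsets under 1 µm as unpolarised, and compare circular means and spreads by side, with embryos as replicates. If the aboral reversal holds and controls lack it, I'll attribute it to Strabismus depletion.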